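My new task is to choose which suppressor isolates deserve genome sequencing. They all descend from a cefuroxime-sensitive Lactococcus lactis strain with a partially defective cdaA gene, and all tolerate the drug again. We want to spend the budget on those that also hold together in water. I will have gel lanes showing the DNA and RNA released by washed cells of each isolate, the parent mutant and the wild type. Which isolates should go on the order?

I'll be choosing isolates for their faint lanes, so anything else that makes a lane faint could waste the budget. Growth with salt does exactly that. A mutant like our parent lyses less in water after growth with 0.05-0.2 M NaCl, even once it has been washed. If I salted all the cultures to be gentle, an isolate that is still fragile could pass for a repaired one. Treating every tube alike wouldn't save me, because I would have narrowed the gap between parent and wild type that I need for scoring.

So the broth comes first. Stocks can stay in glucose-M17, but every culture that I score will grow in unsalted glucose-yeast extract broth.

1. For a liter, I need 13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4.
2. I'll grow the isolates, parent and wild type standing at 30°C. One extra parent culture gets 0.2 M NaCl as a rescue control, and plays no part in the ranking.
3. As each reaches roughly OD600 0.5, I'll spin down 1.5 mL.
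4. I'll wash once in 0.1 M K2HPO4 at pH 6.5 with 10 mM MgSO4, and once in a tenfold dilution of it, keeping both washes.
5. I'll take each pellet up in 100 µL of pure water and centrifuge within 1 minute, working in small batches to keep to that time.
6. I'll load 20 µL of each supernatant, with parent and wild type on every agarose gel.

The unsalted parent should be clearly brighter than the wild type. If both lanes are empty, I'll look for early lysis in the washes and run deliberately lysed cells to test detection before scoring anything.

Isolates that still resemble the unsalted parent will stay in the freezer. Those that release about as little as the wild type after unsalted growth will go for sequencing.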